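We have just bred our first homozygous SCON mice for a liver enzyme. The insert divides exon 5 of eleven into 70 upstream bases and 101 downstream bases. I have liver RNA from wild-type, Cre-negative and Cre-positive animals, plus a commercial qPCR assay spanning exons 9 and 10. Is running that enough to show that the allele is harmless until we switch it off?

No, you also need an assay joining the last 101 bases of exon 5 to exon 6. The cassette has a strong donor that can bypass those bases and use exon 6's acceptor. Where this occurs, a fraction of the message may be defective before Cre, and practically all of it lacks the segment after recombination. Your commercial assay cannot tell those molecules from intact ones.

Run both assays and convert each to percent of wild type with 100 × 2^(−ΔΔCt). If the new junction reads lower, suspect skipping. Confirm it by amplifying from exon 4 into exons 6, 7 and 8 and sequencing the products, especially any faint one that is 101 bases short.

Your site meets the main design requirement, since losing 101 bases shifts the frame. Verify that an early stop follows. Persistent commercial assay signal can then coexist with a knockout, provided the segment is absent, although you should blot for the enzyme.

Some insertions apparently splice normally, and the rate of this problem is unknown, so let your own RNA decide. Phenotype wild types alongside Cre-negative mice.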